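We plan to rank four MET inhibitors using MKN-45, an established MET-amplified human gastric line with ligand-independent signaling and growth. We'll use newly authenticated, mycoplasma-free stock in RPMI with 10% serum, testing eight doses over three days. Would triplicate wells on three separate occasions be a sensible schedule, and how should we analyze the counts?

With an old line, most people would ask about identity or contamination, but your tested stock answers both.

Your design does resemble one that can mislead, because it examines a receptor without the signal that tissue would provide. When growth awaits that signal, inhibitors have little to take away. Some Met-amplified tumor cells barely divide without hepatocyte growth factor (HGF), and would look insensitive however many replicates you ran. Experience is mixed across laboratories, so check that in any uncharacterized line.

For this to happen, though, the cells must need the ligand, and yours are known to signal and grow without it. Keep your ordinary medium, with no HGF supplement or extra arms.

Three independent runs are a reasonable start. Put all four compounds and vehicle in every run, and count at dosing and on day three. Calculate doublings as log2(final count/starting count), average the triplicates, and fit one curve per compound per run. Rank potency with the runs as your replicates.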